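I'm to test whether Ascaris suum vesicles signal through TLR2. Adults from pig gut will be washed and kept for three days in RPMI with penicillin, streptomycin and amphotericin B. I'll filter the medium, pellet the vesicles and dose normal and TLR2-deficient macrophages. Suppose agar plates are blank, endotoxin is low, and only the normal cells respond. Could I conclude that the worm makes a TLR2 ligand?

My argument would turn "undetected" into "not there". That fails whenever a variant lacks the handle by which the test grasps it. An antibody can lose sight of a protein after enzymatic sugar removal, possibly because one amino acid changes, even though a general stain shows plenty remaining.

Which bacteria would give me that empty lane? Mycoplasma lack lipopolysaccharide and rarely show on ordinary agar. They can persist despite my washes and three drugs, accompany vesicles through filtration, and activate TLR2 themselves. They could produce the entire result, so I couldn't assign the ligand to the worm.

With only those checks, I'd have to record mycoplasma status as unknown and test saved medium by PCR. I'll build in control from the start instead, with ciprofloxacin at 10 µg/mL in every wash and 5 µg/mL in each day's medium. I'll test every harvest for mycoplasma, plate it too, and prepare vesicles only from those negative on both.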